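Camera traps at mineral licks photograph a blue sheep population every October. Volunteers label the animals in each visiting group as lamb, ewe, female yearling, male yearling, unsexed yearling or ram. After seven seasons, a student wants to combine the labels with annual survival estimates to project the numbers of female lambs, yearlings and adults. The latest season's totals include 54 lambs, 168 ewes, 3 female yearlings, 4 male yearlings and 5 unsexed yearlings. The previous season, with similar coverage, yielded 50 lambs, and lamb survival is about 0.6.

These labels arise from people judging horns and body size in photographs, where a yearling of either sex can look like a ewe. How often that happens varies with the pose, the lighting and the volunteer.

**Question 1. Is 54/168 a sound recruitment rate for adult females?**

It is probably too low. Last season's lambs should have left about 0.5 × 50 × 0.6 = 15 female yearlings, yet only three were identified, and the unsexed animals cannot fill the gap. The similar male count offers no comfort, since males get mislabeled too. This evidence is indirect, so repeat the check across seasons.

**Question 2. Which ratio should replace it?**

Divide lambs by ewes plus every category of yearling. Here, R = 54 / (168 + 3 + 4 + 5) = 0.30. Moving an animal between those labels leaves the total unchanged. Calculate R separately for each season, remembering that it cannot compensate for lambs the cameras miss.

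**Question 3. How should that ratio enter the matrix?**

It must multiply the same kinds of animals that formed its denominator. Female lambs therefore equal 0.5 × R × (A + 2Y), with A adult females and Y yearling females in the same October as the lambs. Halving keeps the daughters. Yearling females count twice, although they do not breed, to represent themselves and the unmodeled males. If independent data show that the sexes visit unequally, replace 2 with one plus yearling males per yearling female.

For lamb, yearling and adult survivals SL, SY and SA, the top row is [2 × 0.5 × R × SL, 0.5 × R × SY, 0.5 × R × SA], using next October's R. The lamb column carries the doubling because its survivors will then be yearlings.

Finally, test a hypothetical herd of 150 adult ewes, 15 yearlings of each sex and 54 lambs. The calculation 0.30 × (150 + 30) recovers all 54, or 27 females, whereas adults alone would yield only 45 lambs.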